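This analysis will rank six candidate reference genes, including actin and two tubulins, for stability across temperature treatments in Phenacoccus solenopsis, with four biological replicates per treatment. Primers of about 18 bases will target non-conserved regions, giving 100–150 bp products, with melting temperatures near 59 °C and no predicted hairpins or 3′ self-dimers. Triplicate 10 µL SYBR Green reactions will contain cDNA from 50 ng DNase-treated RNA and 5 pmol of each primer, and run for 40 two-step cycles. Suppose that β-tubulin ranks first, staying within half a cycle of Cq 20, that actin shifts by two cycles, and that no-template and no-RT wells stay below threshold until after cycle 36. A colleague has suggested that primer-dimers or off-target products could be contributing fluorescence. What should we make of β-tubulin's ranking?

Our colleague is right that SYBR Green reports any double-stranded DNA, and a constant background could make a gene look steady. So let's ask how much of the signal at Cq 20 could be background.

The no-template and no-RT wells cross threshold at least sixteen cycles later. With near doubling, that corresponds to roughly 65,000-fold less starting signal. To hide a real change, dimers or genomic products would have to supply a substantial share of the fluorescence at cycle 20, and they fall short by orders of magnitude. Dimers also tend to form most readily when there is no template competing for primers.

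Those controls cannot show us an off-target product that needs cDNA, such as one from another tubulin. But it would have to amplify about as early as an abundant transcript, despite primers aimed at non-conserved regions. To manufacture stability, it would also have to dominate the signal while staying constant, or change in the opposite direction to β-tubulin. That is unlikely, and a melt curve with one product run on a gel or sequenced would be a cheap confirmation.

We should accept β-tubulin as the most stable of these six candidates under the temperatures tested. Staying within half a cycle of Cq 20 means staying within about 1.4-fold of that level, whereas actin's two cycles represent about a fourfold shift. We can use β-tubulin for normalisation, ideally alongside the next-ranked gene that is not a tubulin, and leave actin out.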